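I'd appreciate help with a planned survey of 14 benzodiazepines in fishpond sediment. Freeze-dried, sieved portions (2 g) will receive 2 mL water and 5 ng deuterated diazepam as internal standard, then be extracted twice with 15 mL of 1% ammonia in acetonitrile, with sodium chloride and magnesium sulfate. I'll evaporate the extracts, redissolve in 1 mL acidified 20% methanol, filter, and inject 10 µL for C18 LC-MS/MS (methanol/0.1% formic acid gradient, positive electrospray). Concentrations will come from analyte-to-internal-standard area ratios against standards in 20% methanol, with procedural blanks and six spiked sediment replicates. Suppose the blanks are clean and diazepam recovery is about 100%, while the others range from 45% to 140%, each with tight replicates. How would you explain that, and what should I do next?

An internal standard corrects only the losses and signal changes that it shares with the analyte. Deuterated diazepam extracts like diazepam and elutes almost with it, so both enter the electrospray with the same sediment components. The other drugs elute among different components, and your extract puts material from 2 g of sediment into 1 mL without cleanup. Standards in 20% methanol experience none of the resulting suppression or enhancement.

Unequal matrix effects are therefore the leading explanation. A drug suppressed more than the internal standard reads low, while one suppressed less reads high. For example, a drug keeping 70% of its signal while the standard keeps 50% appears as 140%. Diazepam's 100% shows only that its own correction works, and tight replicates show that the bias is reproducible. Unequal extraction or filter losses could also contribute.

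To separate these, compare sediment spiked before extraction, final extract spiked afterwards, and solvent standards at the same concentration. Use absolute peak areas and subtract any signal in unspiked sediment, since procedural blanks won't reveal native residues. The pre-spike to post-spike ratio gives extraction recovery, and the post-spike to solvent ratio gives the matrix effect.

Then use matrix-matched calibration, with additional labelled standards for the worst compounds, and add dilution or solid-phase cleanup if suppression is strong. Recheck recoveries in contrasting sediments before reporting the other 13 drugs.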